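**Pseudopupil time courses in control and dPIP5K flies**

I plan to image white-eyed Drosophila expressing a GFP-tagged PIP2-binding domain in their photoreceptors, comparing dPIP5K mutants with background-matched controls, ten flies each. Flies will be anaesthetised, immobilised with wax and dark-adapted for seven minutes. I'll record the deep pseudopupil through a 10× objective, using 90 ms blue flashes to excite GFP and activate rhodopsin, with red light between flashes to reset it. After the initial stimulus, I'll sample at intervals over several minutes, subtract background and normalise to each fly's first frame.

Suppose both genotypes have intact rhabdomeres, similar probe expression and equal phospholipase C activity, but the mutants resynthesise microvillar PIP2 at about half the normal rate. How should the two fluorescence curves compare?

The deep pseudopupil superimposes the images of rhabdomeres from neighbouring ommatidia, so its brightness reports how much probe is held in the microvilli. After dark adaptation, PIP2 is plentiful and the probe is concentrated there. A 90 ms exposure is over before much probe can move, making the first frame a good record of that resting state. Phospholipase C then hydrolyses PIP2, the probe disperses into the cell body, and the pseudopupil dims. Red light converts metarhodopsin back to rhodopsin, and the probe returns as PIP2 is rebuilt.

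Each measuring flash is also a stimulus, so could the sampling obscure a difference in recovery? It would have to be frequent enough to keep both genotypes almost fully depleted. Brief flashes spread over several minutes, with red light between them, leave time for resynthesis. Both groups also receive the same flashes, and any depletion that carries over will be greater in the slower mutants, which preserves the direction of the difference.

The initial fall depends mainly on hydrolysis, which is equal in the two groups and much faster than resynthesis. The rise depends mainly on PIP2 supply, so that is where halving the rate will show. Probe binding is saturable and its movement takes some time, so the fluorescence half-times need not differ by exactly twofold.

Both curves should therefore start at 1 and drop to a similar trough, perhaps slightly deeper in the mutants. Controls should then climb back towards their starting brightness, while the mutants lag below them, with the widest gap partway through recovery. The curves should converge if given long enough, although the mutants may still be short of baseline at your last frame. **Expect a similar initial fall followed by clearly slower recovery in the mutants, taking roughly twice as long to recover halfway.**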